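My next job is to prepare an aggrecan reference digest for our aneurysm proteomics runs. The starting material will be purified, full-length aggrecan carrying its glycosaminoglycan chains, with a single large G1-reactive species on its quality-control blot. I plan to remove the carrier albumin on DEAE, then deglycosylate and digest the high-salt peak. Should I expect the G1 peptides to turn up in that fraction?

I should collect the high-salt peak as planned and expect G1 to be there. A column that selects for glycosaminoglycans under-recovers fragments that lack them. That happens to cleaved versican G1 in our aneurysm extracts, and probably to cleaved aggrecan G1.

This reference material is full length, however. Its G1 is on the same core protein as the charged chains, so it goes wherever they go, and there is no free fragment to chase through other fractions. I will pool the late peak, deglycosylate it and make the digest as usual.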